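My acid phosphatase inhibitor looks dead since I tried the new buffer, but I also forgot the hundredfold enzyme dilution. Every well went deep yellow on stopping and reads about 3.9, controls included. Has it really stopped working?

You can't tell from this plate, and the inhibitor may well be fine. A reading of 3.9 is at the reader's ceiling, and with a hundred times too much enzyme, even wells inhibited by 90% would make up to ten times your usual control signal. Diluting the stopped wells won't reliably rescue the comparison, because the substrate may have run out.

Repeat it with freshly diluted enzyme, running the old and new buffers side by side. In each, include a no-enzyme blank, a vehicle control and your inhibitor at a concentration that worked before, plus vanadate or molybdate if you have it. Make the dilution in two tenfold steps and keep your usual incubation time. Aim for uninhibited wells below about 1 at 405 nm, and add a threefold lower enzyme concentration in case the new buffer raises activity.

If your yellow controls included no-enzyme blanks, excess enzyme doesn't explain those. Mix substrate, buffer and stop solution alone first, and replace the substrate or buffer if that turns strongly yellow, as something is degraded or contaminated.

Should the inhibitor work only in the old buffer once the readings are on scale, check the new one's pH and any additives, particularly BSA, detergent, EDTA or DTT. A pH shift alone can hide inhibition even where the enzyme is more active, so retest at the old pH before giving up on the compound. If it fails in both buffers, make a fresh inhibitor stock.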